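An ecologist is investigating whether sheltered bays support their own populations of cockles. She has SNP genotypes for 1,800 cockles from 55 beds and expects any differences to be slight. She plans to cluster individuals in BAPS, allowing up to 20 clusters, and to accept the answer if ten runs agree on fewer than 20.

Question 1. Why might her acceptance rule mislead her?

Answer. The allowance controls the fineness of the initial division as well as the final count. Among so many cockles, a small bay population may be absorbed at the outset in all ten runs.

Question 2. How can she detect this from her own data?

Answer. She should cluster entire beds, using the same individuals, loci and model, and compare the best log marginal likelihoods. With a uniform prior, the odds favouring the bed solution are exp(logML_beds − logML_individuals). Odds above one show that the individual search overlooked a better partition available to it. Thoroughly mixed beds make this check weak.

Question 3. What should she run next, and when can she stop?

Answer. She should lift the allowance by hundreds, with replicates, and if possible also launch a search from the bed solution. No particular allowance is established as sufficient. She can stop once her score is at least the bed score and has ceased climbing, although this does not guarantee the best possible partition.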